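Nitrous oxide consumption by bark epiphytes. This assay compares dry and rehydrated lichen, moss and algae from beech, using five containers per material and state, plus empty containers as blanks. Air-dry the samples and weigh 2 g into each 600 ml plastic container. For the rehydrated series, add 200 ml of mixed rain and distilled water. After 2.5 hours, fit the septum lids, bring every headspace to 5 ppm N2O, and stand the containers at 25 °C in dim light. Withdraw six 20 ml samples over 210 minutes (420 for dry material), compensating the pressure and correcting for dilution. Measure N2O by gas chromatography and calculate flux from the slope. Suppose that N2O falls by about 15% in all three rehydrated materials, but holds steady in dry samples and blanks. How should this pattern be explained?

The fall is most likely N2O dissolving in the added water, and it cannot be taken as consumption by the epiphytes.

N2O is quite soluble. At equilibrium at 25 °C, water holds about 0.6 times the concentration in the gas above it. The 200 ml of water therefore acts like 120 ml of extra space alongside a 400 ml headspace, and can take up 120/520, or roughly 23%, of the added gas. Unstirred water equilibrates slowly, so a 15% decline over 210 minutes is plausible without any biology. The preceding soak does not prevent this, because the N2O is added afterwards.

Dry samples and empty blanks both lack water, so their steady readings only argue against leaks and uptake by dry surfaces. Equal losses with three different materials also point to the water they share.

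Repeat the assay with drained, blotted samples, and include blanks with matching amounts of water, plus killed wet samples. Only loss beyond that in these controls should be reported as biological uptake.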